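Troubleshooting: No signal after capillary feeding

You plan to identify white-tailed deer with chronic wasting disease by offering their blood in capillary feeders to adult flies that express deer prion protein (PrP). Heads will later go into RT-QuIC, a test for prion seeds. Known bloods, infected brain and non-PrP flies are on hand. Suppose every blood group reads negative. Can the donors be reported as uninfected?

These flies drank blood, and that matters. When deer-PrP flies eat infected deer blood as larvae, they decline in climbing and die earlier with negative heads. Should adult feeding behave likewise, your assay would miss carriers.

Test coded known bloods and 1:100 infected brain in both lines, recording climbing, survival and day-40 RT-QuIC. If controls work and infected blood harms only PrP flies without seeding, score climbing and survival against uninfected blood, confirming positives in donor tissue. If it seeds, check more donors. If nothing happens, troubleshoot. Withhold the reports meanwhile.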